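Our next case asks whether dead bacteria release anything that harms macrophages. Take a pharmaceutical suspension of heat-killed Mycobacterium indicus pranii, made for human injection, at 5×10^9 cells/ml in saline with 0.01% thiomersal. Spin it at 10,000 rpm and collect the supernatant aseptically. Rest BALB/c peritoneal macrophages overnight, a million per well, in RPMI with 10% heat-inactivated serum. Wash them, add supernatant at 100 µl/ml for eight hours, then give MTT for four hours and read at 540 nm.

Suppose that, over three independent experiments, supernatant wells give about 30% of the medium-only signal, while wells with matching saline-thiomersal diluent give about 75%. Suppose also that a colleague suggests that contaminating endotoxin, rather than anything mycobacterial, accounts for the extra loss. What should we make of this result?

We first allow for the preservative. The diluent alone lowers the signal to 75%, so that is our baseline, and the supernatant wells retain 30/75, or about 40%, of it.

Could endotoxin explain that further drop? There would have to be a substantial amount present, and it would have to kill these cells within hours. Mycobacteria make no lipopolysaccharide, so it would need to come from outside. Yet we started with a product manufactured for human injection, handled it aseptically and diluted it tenfold, which should leave traces at most. Even deliberate stimulation with roughly 100 ng/ml of lipopolysaccharide, far above such traces, ordinarily makes peritoneal macrophages secrete cytokines while remaining viable over this period. Rapid killing generally needs something more, such as blocked survival signalling or delivery into the cytosol. Trace endotoxin is therefore not a credible cause of a 60% loss, and we can set the suggestion aside.

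MTT measures the cells' capacity to reduce the dye, so we express the result as a loss of metabolic viability. Thiomersal-containing diluent causes a modest loss, and material released from the heat-killed mycobacteria harms the macrophages well beyond that, lowering their viability by about 60% relative to matched diluent after an eight-hour exposure.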